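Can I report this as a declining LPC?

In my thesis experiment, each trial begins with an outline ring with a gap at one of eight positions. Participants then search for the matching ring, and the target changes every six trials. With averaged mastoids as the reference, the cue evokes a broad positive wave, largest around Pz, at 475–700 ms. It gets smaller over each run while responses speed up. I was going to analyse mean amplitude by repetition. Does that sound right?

Best answer: Yes, go ahead. The late positive component (LPC) label becomes risky when the cues are photographs of objects. In that case, the same interval can hold a frontocentral negative slow wave, and its reduction pushes voltage upward, giving a false impression of increasing effort.

Your cues are gapped rings, which are just the sort of simple shape that conventional LPC scoring suits. The positive wave around Pz fits that identification, so nothing needs relabelling.

Subtract a 200 ms pre-cue baseline, pool target sides, and obtain each participant's mean amplitude over 475–700 ms at your planned centroparietal sites for each of the six presentations. Enter these into a repeated-measures ANOVA with Greenhouse–Geisser correction. If trials are scarce, combine later presentations while leaving the first two apart.

A negative later-minus-first difference means a smaller LPC. If the test supports the decline, describe it, together with the faster responses, as consistent with falling memory load or anticipated effort.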